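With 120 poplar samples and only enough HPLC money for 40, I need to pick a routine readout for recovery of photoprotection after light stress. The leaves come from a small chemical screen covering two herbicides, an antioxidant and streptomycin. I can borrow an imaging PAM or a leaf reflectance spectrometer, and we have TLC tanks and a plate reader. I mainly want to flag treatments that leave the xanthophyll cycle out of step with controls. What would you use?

I'd use the reflectance spectrometer to follow the photochemical reflectance index, (R531 − R570)/(R531 + R570), which tracks xanthophyll conversion. PAM quenching also reflects photodamage and blocked electron transport, which herbicides and streptomycin can cause. Streptomycin can also slow zeaxanthin epoxidation while Fv/Fm matches controls, so Fv/Fm cannot clear a treatment.

- Read the same spot after overnight darkness, after about 30 minutes at 1,000 µmol photons m⁻² s⁻¹, and at 10, 30, 60 and 240 minutes of dim recovery.
- Subtract each leaf's dark value and compare with solvent controls. Keep readings brief and the geometry fixed.
- Freeze discs from everything, then spend 15 HPLC runs on calibration across treatments and 25 on hits, controls and apparent negatives. Include streptomycin leaves from late recovery, since reflectance could miss modest retention.

If bleaching spoils the calibration, fall back on TLC, although separating zeaxanthin from lutein takes care. The plate reader cannot resolve these pigments in crude extracts.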